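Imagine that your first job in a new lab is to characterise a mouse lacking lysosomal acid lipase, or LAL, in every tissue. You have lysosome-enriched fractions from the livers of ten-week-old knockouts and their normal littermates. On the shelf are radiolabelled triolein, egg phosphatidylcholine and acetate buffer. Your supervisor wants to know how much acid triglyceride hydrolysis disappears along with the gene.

Your answer will depend heavily on what coats the fat droplets. LAL needs a negatively charged surface to work fully, and phosphatidylcholine has no net charge. Liver has other acid lipases that manage without that charge. Use only what is on the shelf, and your knockouts may look about as active as their littermates, however many you breed.

So order some phosphatidylinositol. Mix one mole of it with three of phosphatidylcholine, and use 45 µM of that blend with 300 µM triolein. Sonicate the dried lipids in 100 mM sodium acetate at pH 4.5, then add 5% fatty-acid-free albumin. Combine with an equal volume of sample containing 50 µg protein, and allow an hour at 37 °C.

Run each sample with and without 20 µM Lalistat 2. The activity this inhibitor removes is your LAL estimate, and knockouts should have almost none.

The evidence for fully matching totals is thin, so try both coatings yourself and see whether the gap widens. Afterwards, save plain phosphatidylcholine for investigating those other lipases.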